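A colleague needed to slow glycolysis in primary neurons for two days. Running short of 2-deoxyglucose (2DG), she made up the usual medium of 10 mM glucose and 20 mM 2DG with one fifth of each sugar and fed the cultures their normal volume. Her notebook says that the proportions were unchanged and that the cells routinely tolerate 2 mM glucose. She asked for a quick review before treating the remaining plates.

The substitution should not be treated as equivalent. At one glucose to two 2DG, death over two days tends to rise as both concentrations fall. Tolerating 2 mM glucose alone does not show that neurons can manage on it with an inhibitor present. She should return to 10/20 mM, which can spare viability, even if that means treating fewer wells. Because the safe lower limit is poorly established, any dilution needs its own test: count the fraction of propidium iodide-positive nuclei at 48 hours against controls with equal glucose and mannitol replacing 2DG.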